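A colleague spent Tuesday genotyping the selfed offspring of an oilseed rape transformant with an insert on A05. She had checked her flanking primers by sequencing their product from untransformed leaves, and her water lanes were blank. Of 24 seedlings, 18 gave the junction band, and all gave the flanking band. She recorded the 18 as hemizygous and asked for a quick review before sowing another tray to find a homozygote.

A flanking band of the right size need not come from the right chromosome. When both A05 alleles contain the insert, they no longer yield a short product, and the primers may copy the C-genome homeolog instead. Her controls cannot expose this, since untransformed leaves supply the preferred template and water supplies none.

She may already own the plants she wants. With normal disomic segregation, the chance of no homozygotes among 18 carriers is (2/3)^18, less than one in a thousand.

Before sowing, she should sequence the flanking products from those carriers and align them with both subgenomes and the genomic stretch of her junction product. Seedlings showing only C-genome bases at diagnostic positions are probable homozygotes. She should then design primers with more 3' mismatches to that copy and confirm that these seedlings lose the band while hemizygous siblings retain it.

If every product really is A05, the insertion may be abnormal. She should test both junctions and favor another transformant, although this would not prove a lethal rearrangement.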